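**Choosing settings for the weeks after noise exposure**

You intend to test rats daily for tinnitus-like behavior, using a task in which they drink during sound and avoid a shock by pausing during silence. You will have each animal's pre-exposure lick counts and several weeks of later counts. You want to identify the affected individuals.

**Likely mistake.** It is tempting to disable the shock so that it cannot train the signal away. However, many exposed rats keep licking in silence through seven weeks of daily testing with mild, capped shock, while shams remain suppressed. This is established for adult males exposed awake in both ears. Daily shock-free testing is not established. In shock-free sessions a week or more apart, limited evidence shows shams exceeding the baseline cutoff, whether from lack of shock or lack of practice.

**What to do.**

1. Retain each rat's training current, the lowest that breaks spout contact in a 1-second shock.
2. Spare the first 2 seconds of silence. Shock at most half of silent licks, up to ten per session.
3. Test trained shams under the same rules on the same days.
4. Classify in weeks five to seven, because nearly all exposed rats start positive.

**Decision.** If shams stay within the baseline cutoff of one lick per silent trial, call rats positive when any band consistently exceeds it. Otherwise, use the range of time-matched shams.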